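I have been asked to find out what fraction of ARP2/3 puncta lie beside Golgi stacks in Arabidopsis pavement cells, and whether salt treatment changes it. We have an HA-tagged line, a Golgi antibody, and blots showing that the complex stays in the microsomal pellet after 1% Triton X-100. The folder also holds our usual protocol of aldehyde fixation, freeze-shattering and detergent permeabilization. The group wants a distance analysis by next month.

I should crosslink with MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester) before and during fixation. Whatever the pellet shows, ARP2/3 can wash out of cells fixed with aldehydes alone, and my distances would then describe only the leftovers. Linking amines to thiols first secures it well enough for dilute Triton. Saponin is an untested substitute.

I will work at room temperature in PEM (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9) with 0.05% Triton, adding MBS from dry DMSO at the last moment. Leaves get 20 minutes in 400 µM MBS, then an hour in 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde. Neither bath can contain Tris, glycine or thiols. After washing and shattering, I will permeabilize for an hour in PBS with 0.1% Triton, quench with glycine, and stain.

The evidence for MBS is only qualitative, so I will first image samples with and without it at identical settings, including untagged plants. An actin co-stain will show which cells admitted antibody. Only then will I measure distances.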